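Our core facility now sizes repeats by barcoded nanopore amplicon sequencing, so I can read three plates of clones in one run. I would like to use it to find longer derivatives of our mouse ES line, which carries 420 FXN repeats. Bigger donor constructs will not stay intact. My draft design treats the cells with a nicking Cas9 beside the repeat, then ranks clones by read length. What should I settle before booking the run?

Switch to wild-type Cas9 ribonucleoprotein and make one cut about 15 bp from the tract. Nicks expand C9orf72 but may do nothing at FXN, and better sequencing cannot recover gains that never occurred. After cutting, expect most clones to be unchanged and roughly 3% to gain one or two hundred repeats, so fill all three plates. Include parental DNA, inspect the flanks for indels, and never count amplification failures as gains. This rate is tentative and varies between labs, so verify it against untreated subclones.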